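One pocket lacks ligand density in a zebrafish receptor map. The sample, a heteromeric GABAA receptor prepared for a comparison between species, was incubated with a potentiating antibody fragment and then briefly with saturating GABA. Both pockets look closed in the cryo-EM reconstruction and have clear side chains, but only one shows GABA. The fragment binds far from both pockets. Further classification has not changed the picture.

Check whether the fragment touches the subunit carrying the vacant pocket's lid, counting even slight contacts. A potentiator that arrives first may close that lid remotely and lock agonist out, which reprocessing cannot repair. Make new grids, preincubating with GABA before adding the fragment. Refine without symmetry, and view both pockets at a contour that shows strong GABA density in the uncontacted site. This explanation has limited support, so let the new map decide. Restored density supports it, whereas continued absence suggests competition, negative cooperativity or a local resolution problem.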